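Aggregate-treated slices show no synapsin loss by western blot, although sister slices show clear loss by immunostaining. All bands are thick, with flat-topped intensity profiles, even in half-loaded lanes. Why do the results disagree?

Your western is almost certainly saturated. Flat-topped profiles mean the signal has hit a ceiling, so different amounts of synapsin give the same reading, and half loading hasn't brought it back into range. The blot can't yet tell you whether there is any loss.

I'd work through it in this order:

1. Check the raw image for saturated pixels. If you can, reimage with much shorter exposures or lower scanner intensity. Rounded peaks and half-loaded lanes giving about half the signal would show that detection was the problem. Adjusting the brightness of the saved image won't recover anything.
2. If the bands stay flat, suspect too much protein or antibody. Run a twofold series of pooled control lysate from about 10 down to 0.3 µg per lane. Synapsin is abundant, so a few micrograms is often plenty. With ECL, try a less sensitive substrate and five to ten times less secondary, especially if bands have pale centers.
3. Rerun your samples at a load in the middle of the linear range, with 50% and 75% control lanes to show you can detect a loss of the expected size. Normalize to a total protein stain, since actin and GAPDH are probably saturated too, and quantify the Ia/Ib doublet consistently. Fluorescent detection is a good fallback if ECL stays troublesome.

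If a linear blot still shows no change, both results could be right. Loss confined to one layer gets diluted in a whole-slice lysate, and synapsin can disperse from terminals into axons, reducing puncta without changing total protein. Equal protein loading can also hide a general loss of tissue, so record the yield per slice.

To separate those, microdissect the affected region for blotting, and compare total synapsin intensity with puncta counts at matched imaging depths. Costaining for bassoon and PSD-95 or Homer1 will help show whether the synapses themselves have gone.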